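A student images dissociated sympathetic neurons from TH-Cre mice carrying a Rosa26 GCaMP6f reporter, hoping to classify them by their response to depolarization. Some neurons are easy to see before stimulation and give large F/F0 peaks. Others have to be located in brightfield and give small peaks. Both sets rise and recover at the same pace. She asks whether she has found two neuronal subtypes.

What does near invisibility at rest suggest? Together with normal timing, it suggests weak GCaMP expression, which is possible even from Rosa26.

Why might normalization fail? Baseline includes autofluorescence A alongside indicator fluorescence G, so a true fold change R appears as 1 + (R − 1) × G/(G + A). Small G compresses the response.

What should she do before naming subtypes? She should plot peaks against background-subtracted baselines at matched settings and report brightness groups separately. This reasoning comes from limited chromaffin cell evidence, so she should check her neurons by GFP immunostaining.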